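Does it matter how cells arrive at a condition? The yeast ADH2 promoter is strong in cultures grown on ethanol, yet weak in minimal-medium cultures that reach ethanol by exhausting their glucose. Protein synthesis is possibly too limited by then.

Similarly, B16F10 melanoma cells that have been crowded form poorer tumours in mice than equally viable cells kept sparse, probably because they have shifted towards slower growth. In both cases, the state acquired beforehand persists into the test.

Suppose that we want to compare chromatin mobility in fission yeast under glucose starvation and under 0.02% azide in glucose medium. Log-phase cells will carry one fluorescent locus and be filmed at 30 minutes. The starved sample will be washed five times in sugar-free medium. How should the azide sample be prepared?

Azide could meet cells fresh from growth or fresh from washing, and, as with ethanol or injection, the same destination may conceal different states. The analogies cannot say which would respond more. In budding yeast, direct addition slows chromatin by about 80%, and addition after washing by only about 35%, possibly because the cytosol acidifies less. If fission yeast agrees, the route could decide whether azide appears stronger or weaker than starvation.

Test delivery as a variable. Split one culture, dose half directly, and wash half five times before resuspending it in 2% glucose with azide. Include untreated, starved and washed-then-refed controls at one medium pH. Measure ATP and cytosolic pH, then keep the route that better matches starvation.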